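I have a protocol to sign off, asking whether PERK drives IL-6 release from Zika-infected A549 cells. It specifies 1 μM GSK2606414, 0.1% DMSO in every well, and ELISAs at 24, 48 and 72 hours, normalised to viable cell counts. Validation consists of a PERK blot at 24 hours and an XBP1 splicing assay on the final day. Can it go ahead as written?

Most people would ask whether fewer surviving cells could mimic lower secretion, but the viable counts deal with that. What bothers me is that we infer one pathway's contribution from one compound, with little view of the pathways beside it. Anything else the compound disturbs gets folded into the answer. Enzymologists meet this with valinomycin, which should speed a charge-moving enzyme by collapsing the voltage against it. It can also inhibit the enzyme directly, making it seem to move no charge.

Here the bystander is IRE1α. In these infected cells the drug leaves its phosphorylation alone at 24 hours, then partly lowers it at 48 and 72. The evidence is limited and the mechanism unknown. If IRE1α encourages IL-6 release, we could exaggerate PERK's late role. Our splicing assay wouldn't warn us, because spliced XBP1, like ATF4, fades while the sensors remain phosphorylated.

I'll amend the protocol to collect mock and infected lysates, with and without drug, at every ELISA time. Each gets blotted for PERK, phospho-IRE1α, total IRE1α and a loading control. I'll compare phosphorylated-to-total ratios over three independent experiments and inspect the totals separately. I can't count on a lower dose, since titration doesn't uncouple the sensors here. Wherever both fall, I'll require PERK depletion before we credit PERK.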